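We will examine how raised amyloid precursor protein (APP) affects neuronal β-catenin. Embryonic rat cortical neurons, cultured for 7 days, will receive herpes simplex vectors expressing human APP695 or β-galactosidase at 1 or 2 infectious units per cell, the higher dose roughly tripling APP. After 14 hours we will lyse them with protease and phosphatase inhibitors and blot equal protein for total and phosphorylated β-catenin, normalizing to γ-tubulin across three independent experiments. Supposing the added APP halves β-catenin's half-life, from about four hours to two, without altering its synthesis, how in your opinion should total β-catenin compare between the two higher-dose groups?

With synthesis unchanged, the steady-state amount of a protein is proportional to its half-life, so β-catenin should fall towards half of the control level. Allowing roughly four hours for APP to accumulate leaves ten hours, or five of the new half-lives. About 97% of the fall would then be complete at lysis.

Suppose the blot nevertheless showed little change, despite even γ-tubulin and tripled APP. Neither check reveals how APP is distributed among cells, so a few heavily expressing neurons could be hidden among many untouched ones. Random infection at two units per cell, however, reaches about 86% of cells, which raises the expected ratio only to roughly 0.58. Coverage would have to drop to around a third to make the decrease hard to see. That is unlikely given how readily herpes vectors enter cultured neurons.

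A second unseen step is the vector's own effect on host protein synthesis. Host shutoff would lower β-catenin in both groups and alter the kinetics. Replication-defective vectors at this low dose should disturb synthesis only modestly, though, and the β-galactosidase group receives the same exposure. Even complete shutoff would leave less β-catenin in the cells that degrade it faster.

Finally, excess APP might acquire an activity that it lacks at normal levels. This would limit conclusions about endogenous APP, but the question concerns raised APP, and a halved half-life has the same consequence whatever its mechanism.

Total β-catenin normalized to γ-tubulin should therefore be clearly lower in the higher-dose APP group, at roughly 50 to 60% of the level in the matched β-galactosidase group.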